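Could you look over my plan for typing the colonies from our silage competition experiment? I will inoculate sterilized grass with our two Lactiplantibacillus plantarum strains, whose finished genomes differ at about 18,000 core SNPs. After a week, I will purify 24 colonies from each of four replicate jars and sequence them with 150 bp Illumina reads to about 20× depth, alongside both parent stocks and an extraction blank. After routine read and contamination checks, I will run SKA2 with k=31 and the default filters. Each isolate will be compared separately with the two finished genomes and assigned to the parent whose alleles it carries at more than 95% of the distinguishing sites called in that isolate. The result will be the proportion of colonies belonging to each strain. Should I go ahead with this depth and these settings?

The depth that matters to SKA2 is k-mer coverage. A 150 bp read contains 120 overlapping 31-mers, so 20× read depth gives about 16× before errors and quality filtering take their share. That share could be large, since one poor base disqualifies every window containing it, and anything then seen fewer than five times is discarded. Would heavy dropout change your answer? It would if you were counting a few SNPs between near relatives, because missed differences would make them look too similar. You are choosing between two parents about 18,000 SNPs apart, and you score only the sites called in each isolate. Even if filtering and closely spaced variants removed nine sites in ten, about 1,800 would remain, and the missing ones would not count against either parent.

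The finished genomes are not subject to the read count filter, and comparing each isolate separately keeps losses from accumulating across colonies. A week of mutation and the occasional sequencing error will come nowhere near 5% of the called markers. Your parent stocks will also show how pure isolates score under the same settings.

Go ahead with 20×, k=31 and the default filters.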